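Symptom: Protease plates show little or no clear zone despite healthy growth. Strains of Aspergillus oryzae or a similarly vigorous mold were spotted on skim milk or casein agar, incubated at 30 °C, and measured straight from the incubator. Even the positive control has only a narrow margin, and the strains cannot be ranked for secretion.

Likely cause: The mycelium is covering the agar as fast as it clears. Earlier readings may fail too, because little enzyme has built up.

Remedy: Let the halos develop in the refrigerator, where spreading essentially stops but secreted protease keeps working slowly.

1. Inoculate replicate plates of equal depth with about 1,000 conidia per spot. Use one nitrogen source, omitting nitrate to detect weak producers.
2. Incubate for 3 days at 30 °C, then outline and photograph the colonies.
3. **Hold all plates for 7 days at 4 °C**, wrapped against drying.
4. Flood casein plates with 0.4 M trichloroacetic acid immediately before reading.
5. Report colony diameter C, clearing diameter H, and halo width (H − C)/2.

Checks: These timings are not optimized, so verify that the positive control clears beyond its edge and blank agar remains opaque. If plates are crowded, shorten growth for every strain. The remedy is unsuitable if colonies keep advancing past their outlines in the cold. Confirm important differences, including apparent negatives, with supernatant assays at the relevant pH and temperature.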